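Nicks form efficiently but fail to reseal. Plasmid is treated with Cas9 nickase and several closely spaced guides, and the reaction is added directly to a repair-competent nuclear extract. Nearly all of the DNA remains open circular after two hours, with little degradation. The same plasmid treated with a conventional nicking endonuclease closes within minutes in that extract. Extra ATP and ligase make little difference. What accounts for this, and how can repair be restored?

Cas9 is almost certainly still bound to the nicks. It holds its target for hours after cutting, with the guide paired to one strand, so ligase cannot reach a properly paired junction. A conventional nicking enzyme lets go, which explains both the rapid closure of your control and the failure of extra ATP and ligase. Multiple guides compound the problem, because one blocked nick keeps the whole plasmid open circular.

Remove Cas9 before adding the DNA. Stop the reaction with 20 mM EDTA and 0.5% SDS, add proteinase K to 0.2 mg/ml, and incubate for 30 minutes at 50°C. Phenol-chloroform extract and ethanol precipitate. To clear residual guide, treat with RNase A and RNase H and purify again, taking care to carry no SDS or phenol into the extract.

Then compare untreated and deproteinized substrate at 0, 10, 30 and 120 minutes, alongside the conventionally nicked plasmid taken through the same cleanup. Use a gel containing 0.5 µg/ml ethidium bromide so that closed relaxed circles separate from nicked ones. Also spike a conventionally nicked plasmid of a different size into the untreated reaction. If it closes while the Cas9 substrate stays open, the block is on the DNA. If both stall, something soluble, such as excess guide or buffer, is inhibiting the extract.

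If cleanup gives only partial rescue, suspect the guide spacing. Nicks a few tens of bases apart on the same strand can release the intervening fragment, especially on heating, leaving a gap that ligase cannot seal. Test the purified DNA with T4 ligase: simple nicks will close, whereas gaps also need a polymerase. In that case, deproteinize at 37°C and supply the extract with about 50 µM of each dNTP, or use a single guide or wider spacing. Prefer D10A to H840A, whose active RuvC domain can trim the displaced strand. If you only need clustered, ligatable nicks, engineered Nt.BbvCI sites are the simplest fallback.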